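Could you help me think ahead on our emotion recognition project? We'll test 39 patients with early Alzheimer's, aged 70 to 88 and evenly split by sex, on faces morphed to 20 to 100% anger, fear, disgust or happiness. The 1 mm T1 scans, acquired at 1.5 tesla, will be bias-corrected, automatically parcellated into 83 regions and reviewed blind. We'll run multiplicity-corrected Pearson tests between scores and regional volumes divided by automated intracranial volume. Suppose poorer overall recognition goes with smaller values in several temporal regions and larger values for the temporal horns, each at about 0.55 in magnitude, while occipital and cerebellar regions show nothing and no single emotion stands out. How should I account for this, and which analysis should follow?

My first thought is that all 83 measures share a denominator, so head size or intracranial mask errors could create correlations. That should push regions broadly in the same direction, though, including the occipital lobes and cerebellum. Shrinking temporal tissue beside expanding horns, with nothing in those other regions, fits local atrophy far better.

I also wonder about age and general severity. As a rough calculation, if age correlated 0.3 in magnitude with both measures, 0.55 would fall only to about 0.5. Severity correlating 0.5 with both would leave about 0.4. Either could trim the association, and severity matters most for whether it is specific to emotion.

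I would therefore read this as poorer emotion recognition accompanying greater temporal atrophy, with the horns enlarging as neighbouring tissue is lost. That fits the temporal lobe's role in processing faces and their meaning, although 39 patients cannot establish that all emotions are equally affected. Next I would regress overall recognition on a temporal volume composite, with age, sex and intracranial volume as covariates, then add global cognition and, if available, face identity matching. An association that survives would suggest a contribution beyond general decline.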